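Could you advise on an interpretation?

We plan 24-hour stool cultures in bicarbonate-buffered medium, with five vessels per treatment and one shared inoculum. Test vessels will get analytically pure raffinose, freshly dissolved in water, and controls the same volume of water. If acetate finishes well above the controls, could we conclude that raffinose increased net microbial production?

You would be reading an excess as the work of one process, and that overstates it if a second source feeds the same measurement. In gel shift assays, for example, DNA spared from precipitation can be mistaken for DNA released from a protein's binding site.

The second source in fermentations is acid delivered with the substrate. Digested foods can retain it even after dialysis, so their cultures may begin ahead of the control. But pure raffinose in water has no acetate to deliver, and whatever comes from stool or medium enters both treatments equally.

So yes, you could. Subtract the control mean from the raffinose mean at 24 hours, and report that difference with its confidence interval.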